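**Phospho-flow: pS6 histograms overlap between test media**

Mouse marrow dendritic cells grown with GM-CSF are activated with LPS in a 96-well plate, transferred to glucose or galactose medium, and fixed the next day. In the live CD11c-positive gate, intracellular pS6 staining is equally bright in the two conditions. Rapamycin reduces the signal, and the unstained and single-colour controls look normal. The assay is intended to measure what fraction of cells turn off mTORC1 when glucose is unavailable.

**Likely cause:** The cytometer is probably right. Cells fed galactose cease making nitric oxide, which frees their mitochondria to supply ATP. Without energy stress, AMPK does not restrain mTORC1. These wells therefore do not show how the cells respond to a plain glucose shortage.

**Remedy:** Rebuild the plate around reduced glucose, leaving out any alternative sugar.

1. Stimulate for 8 hours in normal medium, and wash thoroughly.
2. Add medium with dialysed serum and 10, 2, 1 or 0 mM glucose.
3. Include wells with 10 mM glucose and 20 nM rapamycin.
4. After about 20 hours, apply a fixable viability dye, fix, permeabilise and stain.
5. Set the pS6-low gate on the rapamycin wells, and compare the fraction of live cells inside it across glucose concentrations.

**Confirmation:** Expect that fraction to grow as glucose becomes scarce. Because the supporting evidence comes from qualitative blots, check parallel lysates for increased pACC and decreased pS6K. Do not use HIF1α staining as a stand-in, since galactose removes HIF1α while mTORC1 is still active.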